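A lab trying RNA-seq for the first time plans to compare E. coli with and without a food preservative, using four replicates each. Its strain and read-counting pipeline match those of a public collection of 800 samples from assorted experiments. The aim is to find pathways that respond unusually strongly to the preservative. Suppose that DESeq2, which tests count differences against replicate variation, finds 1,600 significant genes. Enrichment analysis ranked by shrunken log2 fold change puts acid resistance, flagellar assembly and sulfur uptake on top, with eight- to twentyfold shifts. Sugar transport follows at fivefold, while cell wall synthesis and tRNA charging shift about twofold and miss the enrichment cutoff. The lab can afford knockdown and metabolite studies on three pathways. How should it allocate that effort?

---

Your ranking shows which pathways moved most, but you want those that moved unusually strongly. These are the same only if pathways have similar ranges of response, so it is worth checking what else could put those three on top.

Replicate noise is an unlikely explanation. With four replicates and shrunken estimates, eight- to twentyfold shifts are very probably real. However, DESeq2 measures them against variation among identically treated cultures, which says little about how readily those genes move when conditions change.

That matters here. From general knowledge of E. coli, acid resistance, flagellar and sulfur uptake genes swing widely with growth rate, pH, medium and many stresses. A tenfold change may be routine for them, and sugar transport is similarly flexible. Cell wall synthesis and tRNA charging are essential functions whose expression tends to be held in a narrower range, so twofold could be exceptional. Funding the current top three risks spending everything on a generic stress response.

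You can test this without another culture. The 800 public samples share your strain and counting pipeline, which removes two major obstacles to comparison. Differences between laboratories could still inflate the apparent variability, so calculate treatment-versus-control fold changes within each study. Score every pathway the same way in those contrasts and in yours, then ask where the preservative falls in that pathway's own distribution of responses. Include all pathways, since your enrichment cutoff inherits the preference for large swings.

I think it likely that some or all of the present leaders will drop. I am less sure that cell wall synthesis and tRNA charging will replace them, because slower growth can shift these too. Acid resistance could also keep its place, particularly if the preservative is a weak acid.

Hold the bench budget until this reranking is done, then spend it on the three pathways with well-supported changes that are most extreme relative to their own usual behavior, even if those changes are only twofold.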